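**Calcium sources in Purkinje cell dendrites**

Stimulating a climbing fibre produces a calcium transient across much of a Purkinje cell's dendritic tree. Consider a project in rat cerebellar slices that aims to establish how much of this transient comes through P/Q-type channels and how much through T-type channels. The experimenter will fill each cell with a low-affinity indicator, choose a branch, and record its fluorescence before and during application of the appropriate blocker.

Record the voltage waveform in the imaged branch before assigning calcium to any channel. Use fast voltage imaging to compare spike height and width before and after each drug, and repeat the sequence with vehicle.

The signal a blocker removes represents its target's contribution only if the remaining channels experience the same voltage. That condition fails in proximal apical dendrites of young mouse layer-5 pyramidal neurons. There, N-type block widens the spike and increases calcium, while the T-type blockers ML218 and NNC 55-0396 together make the spike smaller and decrease calcium. Findings vary among laboratories studying different cells and sites, so Purkinje dendrites need their own test.

If calcium rises, or the spike widens within 0.5 ms after its peak, it is worth testing for BK potassium channel involvement. Apply 1 μM iberiotoxin locally, add the calcium blocker, and compare with iberiotoxin alone. A decrease estimates influx under BK block, which may differ from normal. A continued increase suggests another cause.

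Assign an approximate share when selective block reduces calcium and leaves the local waveform intact. Otherwise, report drug-sensitive fractions of the climbing-fibre response and leave the two subtypes unranked.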